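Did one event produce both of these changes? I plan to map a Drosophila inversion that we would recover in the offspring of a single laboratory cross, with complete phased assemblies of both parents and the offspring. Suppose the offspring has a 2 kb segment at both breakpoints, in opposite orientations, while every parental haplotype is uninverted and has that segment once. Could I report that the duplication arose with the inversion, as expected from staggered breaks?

Most people would read the inverted copies as the product of staggered breaks, and here that is right. The reading becomes unsafe when the single-copy comparison is an outgroup species, because a duplication could have arisen after that species split off and long before the inversion.

Your comparison is with the actual parents. Each of their haplotypes has one copy, so there was no older pair for the inversion to separate. Report that the duplication and inversion arose together in this cross, consistent with staggered breaks.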